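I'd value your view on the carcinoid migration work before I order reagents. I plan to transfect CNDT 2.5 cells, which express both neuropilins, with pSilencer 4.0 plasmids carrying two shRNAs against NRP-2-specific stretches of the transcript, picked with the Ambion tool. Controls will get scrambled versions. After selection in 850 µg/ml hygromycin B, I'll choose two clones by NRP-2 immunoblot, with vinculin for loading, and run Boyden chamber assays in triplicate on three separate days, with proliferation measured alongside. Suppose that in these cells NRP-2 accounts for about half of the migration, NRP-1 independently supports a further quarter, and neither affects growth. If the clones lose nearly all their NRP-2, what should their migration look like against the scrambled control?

If NRP-2 accounts for half of the migration, removing nearly all of it leaves the quarter supported by NRP-1 and the quarter that needs neither receptor. Since NRP-1 acts independently, its share should carry on unchanged.

Could the hairpins also knock down NRP-1? That would take migration towards 25% of control and exaggerate the role of NRP-2. But efficient silencing needs a close match over most of a guide of about 19 to 21 nucleotides. The two neuropilins are only around 45% identical as proteins, and you are choosing stretches specific to the NRP-2 transcript. Being in the same family gives those guides no useful match to NRP-1, so I would expect it to stay intact.

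The scrambled cells go through the same transfection and hygromycin selection, so those effects are shared. Neither receptor affects growth, which means differences in cell number should not distort the Boyden counts, and your parallel proliferation measurements should overlap. A twofold change should also be readily visible with triplicate chambers on three days, taking each day as one replicate and normalising to that day's control.

Any residual NRP-2 might leave the values slightly above the theoretical figure, and there will be some scatter between clones. Both clones should migrate at roughly 50% of the scrambled control, so about 100 cells per field where the control gives 200, with proliferation unchanged.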